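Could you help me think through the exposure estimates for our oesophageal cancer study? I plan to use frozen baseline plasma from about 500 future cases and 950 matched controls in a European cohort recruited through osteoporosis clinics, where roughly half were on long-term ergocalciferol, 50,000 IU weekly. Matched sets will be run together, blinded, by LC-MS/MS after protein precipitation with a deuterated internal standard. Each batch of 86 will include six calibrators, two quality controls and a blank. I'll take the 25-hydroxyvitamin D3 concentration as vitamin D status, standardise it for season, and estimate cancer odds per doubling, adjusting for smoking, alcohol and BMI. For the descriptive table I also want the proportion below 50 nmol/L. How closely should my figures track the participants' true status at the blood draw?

Ergocalciferol is vitamin D2 and becomes 25-hydroxyvitamin D2, which LC-MS/MS distinguishes from the D3 form by mass. At 50,000 IU weekly, the D2 form usually dominates, while the D3 form falls.

Your figures will therefore badly underestimate status in about half the cohort. Someone with a total of 100 nmol/L might show only 15. The proportion below 50 nmol/L will be greatly inflated, and the odds per doubling will partly reflect who was treated. Neither blinding nor seasonal standardisation corrects this.

Add 25-hydroxyvitamin D2 to the method, with its own calibrators, internal standard and quality controls, and use the sum of both forms for the table and the model.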